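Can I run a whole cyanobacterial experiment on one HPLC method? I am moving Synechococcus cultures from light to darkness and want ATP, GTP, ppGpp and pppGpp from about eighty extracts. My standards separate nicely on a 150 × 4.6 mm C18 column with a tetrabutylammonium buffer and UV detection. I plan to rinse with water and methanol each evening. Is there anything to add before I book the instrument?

Add an EDTA flush, and budget for a second column. Water and methanol leave divalent metals behind, and these are the probable reason that ppGpp can split just 30–50 injections into a column's life. Measuring only the surviving sharp peak gives low values.

Check that pH 8 is allowed. Then, roughly every 20–25 injections, run 5% acetonitrile (20 mL), 50 mM EDTA at pH 8.0 (20–30 mL), and promptly more 5% acetonitrile (30 mL). Only then use methanol, which could otherwise precipitate the EDTA. Re-equilibrate with tetrabutylammonium until retention is steady. That timing rests on limited E. coli experience, so adjust it by watching a ppGpp standard's area and shape every tenth run.

Clean standards also say little about detection in extracts, where pppGpp and basal ppGpp may be invisible despite washing. Spike your own material at the expected levels. If that fails, measure those two on a 5 µm, 150 × 4.6 mm strong anion exchanger. Elute isocratically at 1.5 mL/min with 0.36 M ammonium phosphate (pH 3.4) containing 2.5% acetonitrile, and read at 252 nm.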